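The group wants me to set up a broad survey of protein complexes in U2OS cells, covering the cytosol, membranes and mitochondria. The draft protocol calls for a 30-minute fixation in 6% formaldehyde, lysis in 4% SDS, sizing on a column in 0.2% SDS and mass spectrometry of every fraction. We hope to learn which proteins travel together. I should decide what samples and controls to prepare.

One preparation will not cover everything we want. The fixed samples will retain plenty, including eIF3, integrin alpha3-beta1 and MICOS. In those same samples, however, the small mitoribosomal subunit, 28S, shows up solely as individual proteins, and Complex I mainly does too. Sparse crosslinking is the probable explanation, though it has not been demonstrated. I must not report either complex as unassembled in the cell.

I therefore need unfixed cells for native extraction and a native sizing run, where 28S gives a good complex peak. A detergent-free extract will miss most transmembrane proteins, so covering Complex I means adding a mild detergent.

For our other priority targets, I want evidence of survival before booking instrument time. I will run fixed and unfixed SDS lysates side by side, skip the heating that undoes crosslinks, and probe for a subunit of each. Only targets that move to high mass will get a predicted assembled position.

I am going to grow enough cells for both preparations and send soluble targets that fail the blot to the native one.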